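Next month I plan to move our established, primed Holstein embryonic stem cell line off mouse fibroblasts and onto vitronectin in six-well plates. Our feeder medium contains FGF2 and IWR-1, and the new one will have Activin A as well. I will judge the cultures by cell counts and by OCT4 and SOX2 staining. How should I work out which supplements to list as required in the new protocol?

My instinct is to copy IWR-1 onto the required list, since on feeders these cells lose both markers without it. But on vitronectin with FGF2 and Activin A, they can keep growing and stay positive for four to five passages after its removal. Labs get different results, so I need an answer for our line.

First I'll adapt the cells to the complete system: vitronectin and N2B27 with 1% low-fatty-acid BSA, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Then I'll carry four cultures for five passages, with and without IWR-1, each with and without the WNT activator CHIR99021 at 3 µM.

The two without CHIR99021 decide the matter. In the other two, I expect the markers to disappear only where IWR-1 is missing. If simple withdrawal is harmless, that pattern will show me that the cells respond to the activator and our inhibitor works.

If withdrawal alone reduces counts or either stain, IWR-1 stays. Otherwise I'll list it as optional for five passages, and check long-term stability, karyotype and differentiation before deleting it.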